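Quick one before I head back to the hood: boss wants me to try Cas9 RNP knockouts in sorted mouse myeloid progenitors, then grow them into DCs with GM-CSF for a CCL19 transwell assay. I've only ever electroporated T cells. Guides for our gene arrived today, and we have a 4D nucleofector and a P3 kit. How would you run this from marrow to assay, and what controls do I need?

I'd electroporate after a short recovery, then differentiate for one to three weeks, depending on what you sort. DCs from monocyte-DC progenitors (MDPs) peak by about day 7, whereas those from granulocyte-monocyte progenitors (GMPs) peak after the second week. Sort MDPs for speed if you can get enough, or plan on days 16 to 21 for GMPs. Timing may vary, so count DCs in pilot wells on days 7, 14, 17 and 21.

Rest sorted progenitors overnight in medium with 50 ng/mL each of SCF and Flt3L. Per reaction, complex 40 pmol Cas9 with 100 pmol sgRNA for 15 minutes at room temperature, then add 100,000 to 200,000 washed cells in 20 µL P3. CM-137 is a reasonable starting program, but compare two or three using a CD45 guide. Minimise time in P3 and add warm medium straight after pulsing.

Grow in 20 ng/mL GM-CSF, feeding every two to three days. Check editing by amplicon sequencing around day 4, and again in the final DCs, since knockouts can be outgrown. When DC numbers peak, add 100 ng/mL LPS overnight to induce CCR7.

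Put 100,000 cells in 100 µL over a 5 µm insert, with 600 µL of 100 to 200 ng/mL CCL19 below, for three hours. Count migrated and input MHC II-high CD11c+ cells with beads, because these cultures also contain poorly migrating macrophages.

Include unpulsed cells, a control guide cutting a neutral locus, two separate target guides and ideally a Ccr7 guide. Run wells without chemokine and with CCL19 on both sides. Check viability, CD86 and CCR7 (stained at 37°C), so you don't mistake failed maturation for defective migration.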